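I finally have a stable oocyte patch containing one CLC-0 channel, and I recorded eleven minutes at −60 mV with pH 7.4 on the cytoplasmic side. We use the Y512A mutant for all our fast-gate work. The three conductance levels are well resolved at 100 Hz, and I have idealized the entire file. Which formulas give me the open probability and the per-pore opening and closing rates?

You need one more step before the formulas. Expect Y512A to shut its slow gate around once a second here. Cutting out conspicuous gaps is not enough, since closures under 200 ms merge with the tail of the roughly 10 ms fast closures. If the leftovers fill 10% of your time at a true open probability of 0.6, the opening rate comes out about a fifth too low, while the closing rate barely changes.

Plot the number of zero-current dwells longer than t against t, using a logarithmic count axis. Fit the early straight segment for τ₀. Discard every zero-current event beyond 5τ₀, about 50 ms, along with the transitions into and out of it.

Then use the remaining level times T and transition counts N:

- The open probability is Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
- The opening rate is α = (N₀₁ + N₁₂)/(2T₀ + T₁).
- The closing rate is β = (N₂₁ + N₁₀)/(2T₂ + T₁).

Confirm that τ₀ ≈ 1/(2α), and report the fraction of time discarded. For future patches, C212S is a much cleaner background.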